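When part of a model is dictated wrongly, the remaining parts distort to match the data. Psychologists who preset how many spots in an image attract remembered positions can merge distinct regions and misplace them, because the fit has no way to add another spot.

Brain imagers who assume that cerebrospinal fluid gives no signal overestimate blood flow in adjacent grey matter. The fluid does receive labelled water, and its signal must be booked somewhere.

**Exercise.**

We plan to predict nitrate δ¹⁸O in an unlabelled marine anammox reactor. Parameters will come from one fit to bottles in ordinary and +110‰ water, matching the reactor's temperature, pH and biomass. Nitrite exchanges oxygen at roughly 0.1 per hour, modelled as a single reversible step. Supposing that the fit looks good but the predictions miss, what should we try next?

**Solution.** The single step is our dictated structure, and the isotope effects can shift as the spots and blood flow do. Missed exchange, magnified in the heavy bottles, would probably contaminate the shared parameters. More replicates would only sharpen that compromise.

Test for dependence on the label, which under rapid exchange can affect even the combined nitrate term. Run triplicates in ordinary, +25, +55 and +110‰ water, and fit each separately. If estimates trend, refit with the exchange rate fixed at several common values. Unlike adding the fluid signal, this may leave the main discrepancy unresolved. Then try near-natural estimates in the reactor, carrying the remaining drift as uncertainty.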